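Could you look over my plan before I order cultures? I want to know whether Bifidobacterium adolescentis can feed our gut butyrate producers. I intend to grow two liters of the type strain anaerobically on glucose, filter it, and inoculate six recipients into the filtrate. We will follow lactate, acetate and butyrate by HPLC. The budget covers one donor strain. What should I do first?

First establish that your particular donor makes lactate and acetate. Type status fixes a name and does not guarantee typical metabolism. In Gardnerella vaginalis, type strain ATCC 14018 has a premature stop in its pyruvate formate-lyase gene and releases no detectable formate, while UPII 315-A supplies this acid, which another vaginal anaerobe consumes. A similar gap in your donor could make suitable recipients look unresponsive.

1. List the relevant enzymes, including phosphoketolase, acetate kinase and lactate dehydrogenase.
2. Align their genes across B. adolescentis genomes, and inspect each candidate for early stops, frameshifts and truncations. Broken genes can still give strong homology hits.
3. Order a correctly identified strain with intact genes, ideally with documented secretion. Let type status settle a tie.
4. Grow three small anaerobic cultures for about 48 hours, measure both acids, and subtract matched uninoculated medium.

Make the two liters only after secretion is confirmed. Include recipients that encode lactate utilization, and compare each with mock-inoculated filtrate. Any yields you report will describe this donor until you have tested others.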